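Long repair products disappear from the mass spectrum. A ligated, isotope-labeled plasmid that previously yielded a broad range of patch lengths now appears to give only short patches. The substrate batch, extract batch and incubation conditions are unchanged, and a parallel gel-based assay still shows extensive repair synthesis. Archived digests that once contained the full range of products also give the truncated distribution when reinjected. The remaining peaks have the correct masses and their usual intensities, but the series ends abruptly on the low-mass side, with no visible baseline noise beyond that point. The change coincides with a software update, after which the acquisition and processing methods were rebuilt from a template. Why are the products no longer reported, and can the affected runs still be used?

The rebuilt method almost certainly has a lower mass limit that excludes the long products. In a heavy-labeled plasmid, repair replaces heavy nucleotides with light ones, so the longest patches give the lightest fragments. Lost signal would normally leave baseline noise, whereas its abrupt absence suggests a region that was never processed or recorded. The runs are fully recoverable if only the processing changed.

The possibilities, likeliest first, are these:

1. The deconvolution output range is too narrow. Templates often center it on the expected mass, here the fully heavy fragment. Extend it at least a few hundred daltons below the fully light fragment, check the input m/z and charge ranges, and reprocess.

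2. The acquisition range starts too high. Ions outside it were never recorded, so restore the old scan range and reinject the digests.

3. An intensity threshold or noise filter is removing weak peaks along with the baseline. This is less likely with such a sharp boundary, but reprocessing with the filter off will fix it unless it was applied during acquisition.

To tell these apart, open an affected raw file, average the scans across the fragment's elution, and look for a missing product at its calculated m/z in each major charge state. If the ions are there, processing is at fault. If the recorded range stops short of them, it is acquisition, although a lower charge state may still fall within range and allow a rescue. Processing a pre-update file with the new method is a useful cross-check.

Where the data were never recorded and no digest remains, the runs still identify the short products and their amounts relative to one another. They cannot give mean patch length or percentages of total repair, so those experiments need repeating.

Before resuming, confirm that an archived digest gives its original distribution. Keep a mixture of fully heavy and fully light fragment as a routine standard, since it brackets every possible product.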